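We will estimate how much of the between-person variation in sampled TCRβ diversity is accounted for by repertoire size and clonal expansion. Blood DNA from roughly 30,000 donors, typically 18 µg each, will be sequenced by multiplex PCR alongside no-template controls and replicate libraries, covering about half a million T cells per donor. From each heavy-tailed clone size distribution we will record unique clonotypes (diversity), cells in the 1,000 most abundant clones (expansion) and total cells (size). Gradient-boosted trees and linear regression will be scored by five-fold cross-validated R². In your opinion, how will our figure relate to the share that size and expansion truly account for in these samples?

Your cross-validated R² should closely match the true share for these samples, perhaps falling slightly below it. With 30,000 donors and two predictors, sampling error is small, and held-out scoring prevents overfitting from inflating the figure. The boosted trees should come closest, since linear regression will miss any curvature.

The cutoff of 1,000 clones is arbitrary, but it would matter only if other reasonable cutoffs ranked donors very differently. In heavy-tailed distributions, the largest clones drive most of the differences in expansion, so totals for the top few hundred or few thousand carry nearly the same information. Counting noise is also minor at half a million cells per donor.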